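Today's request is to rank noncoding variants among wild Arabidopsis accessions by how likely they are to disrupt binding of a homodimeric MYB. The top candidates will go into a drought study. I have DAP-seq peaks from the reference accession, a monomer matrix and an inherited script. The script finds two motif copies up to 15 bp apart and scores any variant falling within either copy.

The script uses the same motif for both halves, even when they touch. At gaps around 0–1 bp, one half can favor entirely different bases. The most abundant dimeric site might never enter my ranking, and variants in its altered half would look harmless. One permitted mismatch is unlikely to fix that, so I need to settle the binding model first.

I'll begin by tallying consensus pairs by orientation and gap, using a background with the same monomer abundance. Blanks at tight or overlapping spacings will remain open questions.

Most of my effort goes into learning full-site matrices without dictating either half. I want high-throughput SELEX with long random inserts and untruncated protein, since truncation can shift spacing preferences. Each enriched seed and its single-mismatch neighbors will give a matrix, with several allowed per arrangement. Failing that, ordinary discovery on my peaks will probably miss long motifs. I could orient single matches, look for enriched words at fixed flanking offsets and build matrices from those subsets. That route is untested, so I'd set validation peaks aside.

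Next I'll scan at p = 0.00001 and take the ratio of real to shuffled hits. Then I'll rewrite the informative bases of any altered half and rescan. Unless matches drop steeply, I may only be detecting the normal half.

I'll also score bound and unbound windows by best match, comparing precision–recall area for the monomer alone and with each dimer added. Improvement supports an altered motif, though I won't discard conventional pairs for adding little. Peaks with high dimer and low monomer scores deserve a look.

Well-validated drastic cases are scarce, and paralogs can differ. If I borrow a matrix, I'll check whether simulated sequences selected with a looser motif reproduce its enrichment. I'll confirm dimer binding by gel shift against a single-site probe.

Only then will I list the enriched conventional and validated altered matrices, and rank variants by the difference in best-match score between alleles.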